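What do yeast counts and particle sizing have in common? Candida cells missing a wall-cutting enzyme remain attached after dividing in rich broth. A cytometer logs each cluster as one cell, so there seem to be fewer cells, each unusually bright.

Purified gene delivery particles can also gather in plain buffer, probably by their surface sugars. Light scattering then reports objects several times the size of one particle. Both instruments attribute a whole group's properties to an individual.

**Exercise**

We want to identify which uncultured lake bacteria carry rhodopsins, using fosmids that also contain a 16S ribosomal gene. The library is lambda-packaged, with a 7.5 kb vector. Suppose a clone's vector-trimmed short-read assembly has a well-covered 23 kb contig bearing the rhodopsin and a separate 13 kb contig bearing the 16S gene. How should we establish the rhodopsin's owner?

**Solution**

The clone is being treated as an individual, as the cell cluster and particle clump were. If it contains two fragments, we will attribute both to one genome and may give the rhodopsin to the wrong lineage. Changing the medium can yield separate cells or particles, but it cannot undo ligation.

Two contigs may represent a circle ordered vector, first insert, vector, second insert. Short reads merge the identical vector copies, and trimming conceals them. The unremarkable 36 kb total allows this, because two backbones bring it to a packageable 51 kb.

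Sequence a restreaked clone with long reads, retaining vector and requiring reads through each entire backbone into unique flanks. Confirm with a digest that distinguishes the structures. Use the 16S identity only if the contigs join without vector. Otherwise, classify the rhodopsin contig on its own sequence.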